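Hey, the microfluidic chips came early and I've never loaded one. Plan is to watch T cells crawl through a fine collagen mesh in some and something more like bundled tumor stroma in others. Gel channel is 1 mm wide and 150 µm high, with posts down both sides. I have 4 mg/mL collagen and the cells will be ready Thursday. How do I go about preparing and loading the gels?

Start with 2 mg/mL for both and vary the setting temperature: warm gives a fine mesh, while cool gives thicker fibers and larger pores. This works best with acid-extracted collagen.

For 200 µL, mix 20 µL of 10x PBS with 100 µL of collagen on ice, neutralize to pH 7.2 to 7.4 with 0.1 M NaOH (often 20 to 25 µL), and top up with water. Each centimeter of channel holds just 1.5 µL. Inject slowly into a dry, sterile chip with a P10, stopping at the outlet. Don't push to the second stop, or you'll burst past the posts.

In humid boxes, set the fine gels at 37 °C for 30 minutes. Give the others about an hour at 16 to 20 °C before warming. Then gently fill both side channels with medium.

For longer, thicker bundles than cooling gives, crowd the neutralized collagen by mixing it 1:1 with about 400 mg/mL 8 kDa polyethylene glycol (PEG) in PBS. Set for an hour at 37 °C, then wash twice with PBS through the side channels. This halves the collagen, so dilute the fine gels to match. Test loading and washout first, since the viscous mix may behave differently in chips. Bundled gels are also stiffer, which can affect crawling.

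On Thursday, add activated T cells to one side at 2 to 5 million/mL, with around 100 ng/mL CXCL10 or CXCL12 opposite. Tilt for 15 minutes to settle them against the gel, then image every 30 to 60 seconds at 37 °C.

Try a few cell-free chips beforehand and compare them by confocal reflectance. If the warm and cool networks look alike, switch to PEG, or failing that, start the bundled gels with 30 minutes at 4 °C. If gel detaches, precoat with poly-D-lysine, rinse and dry completely, since wet posts leak.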